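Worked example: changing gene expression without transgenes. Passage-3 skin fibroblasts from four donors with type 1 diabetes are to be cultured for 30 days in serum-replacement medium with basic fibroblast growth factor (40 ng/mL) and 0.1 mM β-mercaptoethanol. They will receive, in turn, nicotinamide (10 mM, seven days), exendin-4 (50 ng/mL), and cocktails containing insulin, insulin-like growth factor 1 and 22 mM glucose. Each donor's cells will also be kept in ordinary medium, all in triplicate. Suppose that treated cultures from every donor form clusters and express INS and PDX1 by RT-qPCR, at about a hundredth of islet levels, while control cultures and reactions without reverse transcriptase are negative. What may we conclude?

I picture a fibroblast spending a month without serum, bathed in growth factor, then nicotinamide, exendin-4, insulin and high glucose. It changes its attachments, joins a cluster and adjusts its transcription. It is still in that medium until harvest, and a brief wash before lysis is unlikely to create pancreatic transcripts. It may absorb insulin protein, but that cannot supply INS mRNA, and the reactions without reverse transcriptase exclude genomic DNA.

Could the month have damaged its chromosomes instead? Occasional abnormalities arise in culture, but these are early-passage cells, and none of the additives is a strong mutagen at these doses. Random damage would have to switch on the same two pancreatic genes in four donors' cultures, and only under treatment. I find that far less plausible than a regulated response. A karyotype would matter before therapeutic use, but this reading doesn't depend on one.

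I conclude that the regimen reproducibly induces INS and PDX1 expression in these patients' fibroblast cultures without transgenes. A hundredth of islet levels could mean a few strongly expressing cells or many weak ones. Calling them stable, functional beta cells would need further evidence, such as persistence after withdrawal and glucose-stimulated C-peptide release.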